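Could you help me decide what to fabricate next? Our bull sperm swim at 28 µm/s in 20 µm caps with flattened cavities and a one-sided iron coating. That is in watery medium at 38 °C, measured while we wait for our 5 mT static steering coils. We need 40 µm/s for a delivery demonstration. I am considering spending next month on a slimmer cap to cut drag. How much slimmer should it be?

Hold off on the redesign, because your present cap may already be fast enough. A reasonable first estimate under steering is 28 × 1.6, or about 45 µm/s. The field tends to increase the advance from each beat while leaving frequency alone, probably because limiting head yaw changes the tail's waveform. A drag calculation misses this response. The multiplier is only lightly tested, so verify it when the coils arrive.

Capture three seconds at about 500 frames per second, both unpowered and at 5 mT. Average positions over 0.1 seconds to get path speed, read frequency from tail curvature, and divide speed by frequency. That ratio is where the gain should appear. Then cycle the coils while following a single cell to see whether its speed rises and falls, and make sure empty caps stay put.

Judge your target by progress toward the destination, since corkscrewing wastes some path. If you fall short, going to 10 mT is unlikely to add much. Keep the flattened cavity in any redesign, as locking the head supports a faster beat.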